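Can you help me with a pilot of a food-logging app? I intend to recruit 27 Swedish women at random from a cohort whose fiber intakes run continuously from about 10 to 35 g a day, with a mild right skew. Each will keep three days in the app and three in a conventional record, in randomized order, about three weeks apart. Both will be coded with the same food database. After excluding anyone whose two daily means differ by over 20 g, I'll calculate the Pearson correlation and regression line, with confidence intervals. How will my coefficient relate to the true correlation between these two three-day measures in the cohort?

Let's start with what Pearson's method was built for: independent pairs of continuous measurements forming a roughly elliptical cloud. Its usual confidence interval relies on approximate bivariate normality, and the coefficient becomes fragile with heavy tails or separate clusters. Here we have randomly sampled women, a continuous range and two measures that should relate roughly linearly.

Could one or two women create the correlation? We would need points far outside the rest, say 60 g on both methods. With intakes running from 10 to 35 g and only mild skew, that is unlikely. A woman at 35 g has some leverage, but she is a legitimate part of the population we want to describe.

Next we check the exclusion, since removing disagreements can inflate a correlation. If we assume, roughly, a standard deviation of 6 g for each method and a correlation of 0.6, the differences have a standard deviation of about 5.4 g. A 20 g gap is nearly four of those, so we will probably exclude nobody. If we do, we can report both results.

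We should therefore get an approximately unbiased but imprecise estimate of the true correlation between these two three-day measures. The small-sample bias is only about 0.01 toward zero, while sampling error is much larger: an observed 0.6 would carry a 95% interval of roughly 0.3 to 0.8. Day-to-day variation is already part of the correlation you asked about, so we need no correction for it.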